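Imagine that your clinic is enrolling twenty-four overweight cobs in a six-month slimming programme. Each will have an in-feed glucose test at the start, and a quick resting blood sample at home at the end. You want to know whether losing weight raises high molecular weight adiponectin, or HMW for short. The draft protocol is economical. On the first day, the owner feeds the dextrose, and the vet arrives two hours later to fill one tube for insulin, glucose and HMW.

That saved needle could cost you your answer. By the time the vet arrives, the dextrose may have pushed HMW up by a fifth to a half, although total adiponectin would look steady. You would be comparing an inflated start with a resting finish, so a real improvement could vanish or even look like a decline.

Get the vet there before the bucket. After at least three hours without hay or concentrates, draw blood for HMW, insulin and glucose. Feed the dextrose immediately, and bleed again at two hours for insulin and glucose. Six months later, reproduce those same pre-meal conditions.

You cannot repair the draft design with a standard discount, because some cobs will respond strongly and others not at all. To see this, assay both first-day tubes, subtract pre-meal from two-hour HMW for each cob, and use a Wilcoxon signed-rank test on the differences. And if any cob has already started slimming with only a post-dextrose sample on file, say plainly that its diet and sampling effects cannot be told apart.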